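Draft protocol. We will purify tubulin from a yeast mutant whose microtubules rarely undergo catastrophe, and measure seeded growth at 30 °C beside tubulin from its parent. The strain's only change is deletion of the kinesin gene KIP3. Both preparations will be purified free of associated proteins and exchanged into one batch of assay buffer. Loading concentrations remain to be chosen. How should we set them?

Comments. Salt carried over from purification could skew the comparison, but the shared buffer exchange removes that concern.

Unusually persistent polymer does raise a question about loading. Subunits that associate more readily can assemble away from seeds at ordinary concentrations. Some tubulin mutants therefore need diluting well below the wild-type range or, failing that, blending with wild type.

That requires a difference in the protein being loaded, however. This strain lacks a motor that promotes catastrophe, and its tubulin is wild type. Neither preparation will contain the motor, so the ordinary range suits both.

1. Confirm that the parent's tubulin extends seeds at 0.5, 0.7 and 0.9 µM, adjusting for your buffer.
2. Run the deletion strain's tubulin at the same concentrations.
3. Repeat independently, and compare matched rates and fitted slopes.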